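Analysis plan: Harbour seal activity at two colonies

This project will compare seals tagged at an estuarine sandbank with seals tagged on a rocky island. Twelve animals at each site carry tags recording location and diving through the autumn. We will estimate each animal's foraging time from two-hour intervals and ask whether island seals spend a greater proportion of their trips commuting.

The colony contrast will be interpreted only after comparing two hidden Markov models, each pooled across all seals. One will contain search and transit, and the other focused search, broad search and transit. The simpler model can record diffuse searching as commuting, unevenly among animals, and so create an apparent colony difference in effort.

Intervals with diving below half the maximum possible time, or within location gaps exceeding six hours, will receive separate known states. Each model will use gamma step lengths, zero-mean wrapped Cauchy turning angles and 25 plausible random starts.

We will inspect step distributions for overlap, decoded maps for winding transit, and transitions for entry into focused search through broad search. BIC will be advisory. The third state will be retained if it is spatially coherent and restricts transit to rapid, directed movement.

We will report individual focused, broad and total search, alongside the colony contrast from each model. A contrast found only with two states will not establish unequal effort. Feeding will remain unconfirmed, particularly near haulouts, where resting resembles search.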